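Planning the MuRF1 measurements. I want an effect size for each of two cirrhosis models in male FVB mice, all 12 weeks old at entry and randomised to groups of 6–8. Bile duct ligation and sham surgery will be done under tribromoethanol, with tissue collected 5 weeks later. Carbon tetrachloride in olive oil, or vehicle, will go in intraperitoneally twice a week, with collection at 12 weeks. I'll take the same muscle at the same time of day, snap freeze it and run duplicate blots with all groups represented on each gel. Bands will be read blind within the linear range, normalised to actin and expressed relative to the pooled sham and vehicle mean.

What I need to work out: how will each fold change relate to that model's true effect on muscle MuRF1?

Each reported fold change equals the model's effect against its own control, multiplied by the ratio of that control mean to the pooled mean. Pooling therefore matters only to the extent that sham and vehicle mice differ in MuRF1. With equal group sizes, a 20% baseline difference would move the two estimates about 9% in opposite directions, turning true twofold effects into roughly 1.8 and 2.2. Distorting them by a third would require a twofold difference between controls.

A gap that large is unlikely. The controls will be about 17 and 24 weeks old, both mature adults and far from age-related wasting. Surgery and tribromoethanol can cause inflammation and transient catabolism, but MuRF1 induction after an uncomplicated laparotomy should have subsided well before five weeks. Repeated olive oil injections can irritate the peritoneum, but ordinary vehicle volumes are unlikely to cause sustained muscle atrophy. Strain, sex, muscle and collection time are matched, and every gel carries all groups. Any remaining difference is probably comparable to or smaller than the uncertainty of blots from 6–8 mice.

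Actin could also inflate the ratios, since it is lost during wasting. However, with equal protein loaded, what matters is its share of total protein, which changes much less than muscle mass. A spurious doubling would require that share to halve, which is implausible here.

Each fold change should therefore be a reasonable estimate of that model's true effect on MuRF1 protein at its collection time, with pooling contributing a rough error of 10% or less. That matters only for very small effects or a close ranking of the models. The plan can stand, with sham and vehicle values shown separately so their agreement is visible. If they unexpectedly diverge, the same blots allow each model to be expressed against its own control.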